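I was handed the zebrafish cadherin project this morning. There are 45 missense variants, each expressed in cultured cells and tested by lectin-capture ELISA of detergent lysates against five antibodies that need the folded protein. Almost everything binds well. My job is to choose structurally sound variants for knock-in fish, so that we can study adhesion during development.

I can't choose yet. Extracted, lectin-enriched protein can bind well even when the same variant looks misfolded in cells. Evidence on how often this happens is thin, so I'll check ours by flow cytometry of fixed, permeabilized cells, including every ELISA pass. With both assays titrated into the linear range, I'll calculate 100 × (variant − mock)/(wild type − mock) and flag adequately expressed variants when all five antibodies, covering independent sites, fall below 50%. My shortlist will come from those retaining binding in both formats. Reproducible disagreements get a surface-delivery test.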